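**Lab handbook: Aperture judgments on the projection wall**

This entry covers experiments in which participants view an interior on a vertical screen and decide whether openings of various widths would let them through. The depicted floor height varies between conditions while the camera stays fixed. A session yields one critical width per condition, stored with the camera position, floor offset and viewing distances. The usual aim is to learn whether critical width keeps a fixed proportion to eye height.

A quick analysis using camera height minus floor offset can report a scaling failure where none exists. Participants may locate eye level well away from the vanishing point, and may shift it upward by a quarter to a half of any floor rise.

1. After the passability trials, redisplay every scene with a 90 cm opening. Preserve posture and viewing geometry so that the measurement applies to the earlier judgments.
2. Have each participant place a thin horizontal line at their perceived eye level. The offset can go either way, so no standard correction replaces this.
3. Average six to ten settings per scene, in random scene order. Start half high and half low to balance starting bias.
4. Include a blank screen to reveal biases unrelated to the scene.
5. Calculate subjective eye height as H = hD/d, which converts screen units to scene units. Here h runs from that condition's doorway base to the mean setting, D is simulated doorway distance, and d is screen distance.
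6. Report critical width over H beside the geometric ratio, with confidence intervals for within-participant changes, because evidence for subjective scaling is still limited.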